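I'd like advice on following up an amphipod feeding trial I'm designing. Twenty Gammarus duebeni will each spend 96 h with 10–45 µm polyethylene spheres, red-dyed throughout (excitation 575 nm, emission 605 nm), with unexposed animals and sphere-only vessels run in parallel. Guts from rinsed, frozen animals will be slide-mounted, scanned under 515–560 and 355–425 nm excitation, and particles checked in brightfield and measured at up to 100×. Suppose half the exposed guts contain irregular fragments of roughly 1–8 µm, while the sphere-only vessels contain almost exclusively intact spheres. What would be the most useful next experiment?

My first thought is whether those pieces are really plastic. Gut contents and cuticle fluoresce, but cuticle is usually brightest under violet excitation, while this dye should stand out under green. To explain the result, natural particles would have to match the dye in both channels, look solid in brightfield and be missing from unexposed guts. Provided those guts are clean, I think that unlikely. Masking would mostly hide the smallest pieces, making the counts conservative.

Next I wonder what the dye does besides marking spheres. It could migrate into gut lipid, which unexposed animals would not reveal. However, dye embedded in polyethylene should escape slowly in cold water, and stained lipid would look like droplets or haze, unlike irregular solids.

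Then there are the dull steps. The sphere-only vessels cover water and vessel contact, but perhaps not freezing, dissection and mounting. Polyethylene tolerates cold, rinsing cannot grind it, and a coverslip is more likely to flatten it. I would expect far less damage from these than from mandibles and a gastric mill.

So I read this as probable fragmentation by the animals, and would next establish how quickly fragments form and whether they are released. I would feed a short pulse of size-checked spheres, transfer the animals to clean water with or without food, and count and size particles in guts, faeces and filtered water at about 0, 6, 24 and 48 hours. I would include unexposed guts spiked before freezing and confirm some larger fragments by Raman microscopy. A rising fragment share across all compartments combined would demonstrate production, as opposed to selective retention.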